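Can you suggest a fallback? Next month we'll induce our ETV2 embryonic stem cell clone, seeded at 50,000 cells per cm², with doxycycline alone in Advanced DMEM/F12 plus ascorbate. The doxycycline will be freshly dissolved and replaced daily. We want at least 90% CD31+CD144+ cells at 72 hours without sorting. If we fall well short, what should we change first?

Many people would suspect degraded doxycycline, but fresh stock and daily changes make that unlikely.

Your culture conditions, on the other hand, resemble those for guiding cells through mesoderm. Sharing an end product doesn't mean that two methods share requirements, and ingredients that are helpful in one can obstruct the other.

With direct ETV2 induction, that medium gives only around 30% purity even in densely seeded iPSCs, so your sparser embryonic cultures are likely to fall well short too. The insulin built into it is probably part of the reason. Adjusting the drug or picking new clones would leave the obstacle untouched.

Change medium and density together, preferably from the first run. Use plain, insulin-free DMEM/F12, and because cell numbers decline in it, seed 100,000–300,000 cells per cm², or about 2 million per six-well well. Once they are nearly confluent the next day, rinse and begin daily feeds with 1 µg/mL doxycycline and nothing else. That should give over 95% at 72 hours, so plate enough wells to meet your needs without any net growth.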